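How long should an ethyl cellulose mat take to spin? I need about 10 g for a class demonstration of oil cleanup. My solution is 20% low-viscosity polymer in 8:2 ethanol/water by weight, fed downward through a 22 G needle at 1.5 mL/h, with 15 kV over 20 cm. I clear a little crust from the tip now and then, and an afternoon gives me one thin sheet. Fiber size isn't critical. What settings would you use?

That crust suggests your solution is drying at the tip faster than you replace it. Try feeding at 100–150 mL/h, where the flow probably beats the drying. Your plain needle will do, and the job could take well under an hour of spinning.

A small increase will mislead you, since things get worse around 10 mL/h and may remain fitful up to 60. Go through 1, 10, 30, 60, 100 and 150 mL/h regardless. Toward the end, the visible cone should vanish into the needle while a broad, continuous jet carries on. That state gives porous microfibers with no beads and better uniformity than slow spinning.

You will release plenty of ethanol, so use a fume hood and a grounded collector, and check that the pump doesn't stall. Collect ten minutes per setting, dry under vacuum and weigh. Pick the fastest repeatably steady setting whose electron micrographs show separate, bead-free strands. Do make that check, as these numbers trace to just one recipe and machine. The mats should soak up oil well, but lift them gently.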